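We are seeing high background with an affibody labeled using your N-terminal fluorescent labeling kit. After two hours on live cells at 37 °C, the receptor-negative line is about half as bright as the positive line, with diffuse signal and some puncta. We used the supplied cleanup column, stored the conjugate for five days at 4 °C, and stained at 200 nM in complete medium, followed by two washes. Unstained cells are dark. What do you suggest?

The likeliest cause is free dye, either left after cleanup or released during storage. Depending on the protein and reagent, some N-terminal linkages reverse over days even at 4 °C, and faster at 37 °C. Diffuse intracellular signal fits free dye because an intact affibody shouldn't readily cross membranes. The puncta probably reflect nonspecific endocytosis, which two hours at 200 nM and 37 °C encourages.

Pass the conjugate through a fresh desalting column immediately before staining. Check that the cutoff suits a protein of only about 7 kDa (G-25 resin works). Then stain both lines at 5, 20 and 50 nM for 30 minutes on ice in PBS with 1% BSA, and wash three times. Include a viability stain, since dead cells take up label diffusely.

To identify the cause, compare repurified and stored material at matched concentrations under your original conditions. Improvement after cleanup points to free dye, and background that returns with storage suggests the label is detaching. In that case, freeze single-use aliquots straight after purification. If that isn't enough, screen a few labeling reagents on your affibody, since even close analogues can differ widely in stability. If clean conjugate gives background only at 37 °C, suspect uptake or breakdown in the medium. For internalization studies, bind cold, wash and then warm the cells.

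Also include a 100-fold excess of unlabeled affibody, which should block only specific binding. If it dims the negative line, those cells may express some receptor. If unblockable background persists on ice, the conjugate itself is probably sticky, and we'd suggest a more hydrophilic, sulfonated dye.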